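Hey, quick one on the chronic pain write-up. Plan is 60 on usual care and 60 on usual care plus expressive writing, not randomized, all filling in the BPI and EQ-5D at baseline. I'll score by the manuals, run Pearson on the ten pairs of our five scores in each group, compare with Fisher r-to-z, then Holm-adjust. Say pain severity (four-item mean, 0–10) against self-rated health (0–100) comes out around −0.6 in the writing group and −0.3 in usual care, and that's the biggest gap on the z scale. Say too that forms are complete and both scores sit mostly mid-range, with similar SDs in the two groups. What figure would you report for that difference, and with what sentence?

Let's get the numbers on the board. Correlations of −0.6 and −0.3 become Fisher values of −0.693 and −0.310, a gap of 0.384 in magnitude. With 60 per group, the standard error is the square root of 2/57, or 0.187. That gives us a test statistic of 2.05 and a two-sided p of about 0.04. With equal sample sizes throughout, the biggest gap has the smallest p, so Holm multiplies it by ten, giving about 0.41.

Now suppose our conclusion turned out wrong despite correct scoring and complete forms. We might trace that to the Fisher standard error, which assumes roughly bivariate normal data, whereas our scales are bounded and stepped. But a four-item mean and a 0–100 rating have plenty of steps, mid-range scores leave little room for floor or ceiling effects, and similar SDs argue against unequal range restriction. To survive Holm we would need a statistic of about 2.81, so the true standard error would have to be over a quarter smaller than we calculated. That is unlikely here.

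We could also go wrong by crediting the writing. These are baseline scores from non-randomized groups, so any real difference was there beforehand. That only limits our wording, and a gap this large is unsurprising as the biggest of ten.

So we report a difference in r of −0.30 with an adjusted p of about 0.41, recalculated from the unrounded correlations. Our sentence is: "At baseline, pain severity correlated negatively with self-rated health in the expressive writing group (r = −0.60, n = 60) and the usual care group (r = −0.30, n = 60); this difference, the largest of ten tested, was not statistically significant after correction (Δr = −0.30, z = −2.05, unadjusted p = 0.04, Holm-adjusted p = 0.41)." We shouldn't read that as showing the correlations are equal.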